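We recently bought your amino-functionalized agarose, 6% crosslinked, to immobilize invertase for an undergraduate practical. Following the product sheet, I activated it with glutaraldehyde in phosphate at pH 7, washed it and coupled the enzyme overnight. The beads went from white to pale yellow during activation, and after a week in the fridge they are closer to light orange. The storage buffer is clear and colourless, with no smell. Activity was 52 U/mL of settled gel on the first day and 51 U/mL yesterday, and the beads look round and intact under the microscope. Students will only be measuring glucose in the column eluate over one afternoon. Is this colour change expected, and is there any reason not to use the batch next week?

Yes, the colour change is expected, and there is no reason not to use the batch. Glutaraldehyde forms conjugated products with the amino groups on the support, which turn the beads yellow and then orange or tan with time. Your 52 and 51 U/mL are the same within assay error, and the clear buffer and intact beads give no sign of contamination or breakdown. The colour stays on the beads, so it won't affect the glucose readings.

No further treatment is needed, and these steps will help the afternoon run smoothly:

1. Keep the beads under buffer at 4 °C, and don't let them freeze or dry out.
2. Bring the gel and buffers to room temperature before packing, to avoid bubbles, then rinse with five to ten bed volumes of running buffer, typically acetate at pH 4.5 to 5.
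3. Make the sucrose fresh and include a sample of the feed as a blank, since it slowly hydrolyses in acid.
4. Run one column the day before to choose a flow rate and dilution that keep the readings on the standard curve. At this activity, even 1 mL of gel can produce plenty of glucose.

It's worth telling the students that the orange colour comes from the coupling chemistry, as someone is bound to ask.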